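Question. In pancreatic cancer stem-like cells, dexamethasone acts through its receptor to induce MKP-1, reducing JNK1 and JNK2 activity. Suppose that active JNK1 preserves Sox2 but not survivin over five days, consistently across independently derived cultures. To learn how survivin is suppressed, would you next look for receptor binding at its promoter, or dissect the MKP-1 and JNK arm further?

Model answer. A clonal quirk is unlikely, given the agreement between independent cultures.

The gap in the argument is that only one of the inhibited relatives has been reinstated. Enzymes in a family may each maintain different targets, so one member's failure cannot clear the others. JNK2 remains suppressed here, and on limited evidence is the probable route to survivin. Turning to the promoter would drop that branch untested.

Choose further dissection, because different roles for the isoforms are a leading explanation of selective rescue. Knock down JNK1 and JNK2 individually, verify selectivity, and compare Sox2 with survivin. Ask whether two distinct pan-JNK inhibitors mimic dexamethasone, and whether receptor or MKP-1 knockdown weakens its effect. If these implicate JNK2, attempt rescue with active JNK2. Turn to the promoter if confirmed inhibition of all JNK activity leaves survivin unchanged.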